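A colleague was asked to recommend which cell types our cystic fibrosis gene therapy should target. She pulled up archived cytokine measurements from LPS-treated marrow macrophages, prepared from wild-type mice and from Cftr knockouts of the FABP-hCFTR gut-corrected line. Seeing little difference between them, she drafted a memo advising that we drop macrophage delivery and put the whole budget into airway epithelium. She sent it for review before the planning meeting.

Matching cytokine profiles can arise when both sets of cells contain CFTR. This line is protected from bowel obstruction by a human transgene that was meant for the intestine but is also expressed in macrophages. The memo may therefore be discarding a target on the strength of cells that already have what the therapy would deliver.

The budget decision should wait for a repeat in Cftr-null mice with no rescue transgene, compared with wild-type littermates. Should obstruction make that impractical, LysM-Cre deletion will serve, with Cre-matched controls and measured deletion efficiency. Before stimulating the new macrophages, she should run RT-PCR on DNase-treated RNA for both the disrupted mouse region and human CFTR, with a positive control for each. An antibody that binds both species should then confirm the absence of protein.

For now, the memo should call the archived cells deficient in mouse Cftr and probably positive for human CFTR. It should list macrophage delivery as undecided, since rescue of their function by the transgene is plausible but has not been demonstrated.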